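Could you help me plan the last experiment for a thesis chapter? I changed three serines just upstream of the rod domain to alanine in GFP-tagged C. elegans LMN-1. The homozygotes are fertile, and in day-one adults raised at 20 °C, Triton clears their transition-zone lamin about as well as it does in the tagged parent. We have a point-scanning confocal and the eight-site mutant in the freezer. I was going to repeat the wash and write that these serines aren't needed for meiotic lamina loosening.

Spend your next session on unextracted gonads. The sites you left intact may support washout while falling short of normal lamin redistribution, and repeating the wash cannot reveal that. Fertility won't settle it either, since even eight-site worms are viable.

1. Thaw the eight-site strain, confirm its tag matches, and prepare all three genotypes with and without detergent.
2. In unextracted gonads, take single equatorial sections of mitotic and crescent-shaped transition-zone nuclei, exposing for the dim interior.
3. Using mean intensities, find each nucleus's Q = (rim − background)/(interior − background).
4. Find each gonad's D = mean transition-zone Q/mean mitotic Q, and compare genotypes directly. The parent should be below 1.
5. Extract the parallel samples for five minutes in 0.5% Triton X-100/PBS, fix for ten in 2% formaldehyde, wash, and image within a day. Score meiotic rims as a percentage of mitotic rims.

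If D approaches 1 despite normal extraction, write that your serines contribute, and look for increased peripheral heterochromatin as corroboration. If both readouts match the parent, write "no detectable effect." Few mutants have been assessed this way, so let pilot variance set your gonad numbers.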